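A microscopist naturally expects a vessel-tracing program that works on eye and chick membrane photographs to count branches in fluorescent skin images too. Instead, it can render one broad vessel as a network, possibly because the width and texture are unfamiliar. Any calibrated rule risks this, making new material resemble the material it was calibrated on.

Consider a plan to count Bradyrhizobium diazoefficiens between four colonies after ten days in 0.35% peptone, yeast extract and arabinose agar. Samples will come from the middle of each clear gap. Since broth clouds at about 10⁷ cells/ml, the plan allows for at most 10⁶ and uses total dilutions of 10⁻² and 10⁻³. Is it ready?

This ceiling was also learned on different material, and will pull the estimate toward it. Broth corresponds to the training photographs, and agar to the skin. The error here runs low, probably because a thin, hazy layer conceals cells and swimmers move ahead of visible growth. Every drop could be too crowded to read.

Such gaps hold about 10⁸ CFU/ml. Clear agar 4 mm beyond an outer edge holds about 10⁷, roughly 100 times a steep extrapolation. Disperse 100 µl of agar in 900 µl of diluent, and plate triplicate 20 µl drops at total dilutions through 10⁻⁶. Divide colonies by plated volume and total dilution, so that 20 colonies at 10⁻⁵ give 20/(0.02 × 10⁻⁵), or 10⁸ CFU/ml.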